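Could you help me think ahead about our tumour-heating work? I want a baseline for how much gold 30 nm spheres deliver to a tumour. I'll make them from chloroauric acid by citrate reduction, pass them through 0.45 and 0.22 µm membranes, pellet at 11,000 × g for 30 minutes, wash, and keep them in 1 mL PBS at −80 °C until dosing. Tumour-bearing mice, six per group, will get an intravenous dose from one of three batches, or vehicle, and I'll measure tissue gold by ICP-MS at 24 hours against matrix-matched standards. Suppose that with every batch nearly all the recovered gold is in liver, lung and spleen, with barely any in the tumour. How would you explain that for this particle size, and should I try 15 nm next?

At first sight this looks like ordinary clearance. Liver and spleen macrophages take up most injected gold, tumours receive little, and smaller particles might circulate longer. But the lung makes me hesitate, because dispersed 30 nm spheres should pass easily through its capillaries. A large share there suggests that much bigger objects went into the vein.

Your preparation would produce them. Citrate gold stays dispersed through charge repulsion alone. Washing removes citrate, the roughly 150 mM salt in PBS screens the remaining charge, and freezing concentrates both salt and particles between ice crystals. I would expect largely irreversible aggregation, with the red suspension turning blue-grey or settling out. The filters come before these steps, so they offer no protection. All three batches would agree because they share the treatment, and ICP-MS counts gold regardless of its state.

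So I would read this as the distribution of aggregates, which gives you no baseline for 30 nm spheres. I wouldn't move to 15 nm yet, since those would clump too. Coat the 30 nm particles with thiol-PEG of about 5 kDa before they meet salt, store them at 4 °C, and filter last. If you need a bare citrate baseline, keep them in dilute citrate and make them isotonic with glucose just before dosing. Check the actual dose by light scattering and for a narrow absorbance peak near 525 nm, then repeat. Liver and spleen will still dominate, but lung gold should fall sharply.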